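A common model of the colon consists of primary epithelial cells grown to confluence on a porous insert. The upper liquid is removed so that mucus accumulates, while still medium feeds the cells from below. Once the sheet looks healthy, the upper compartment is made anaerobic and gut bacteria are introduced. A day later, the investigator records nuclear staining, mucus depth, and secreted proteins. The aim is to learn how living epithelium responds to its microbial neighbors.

The usual approach accepts Matrigel-coated 0.4 µm PET because cells thrive on it in air, but that tests the wrong condition. Anaerobic exposure produces damaged patches, and even harmless bacteria can then strip most of the sheet.

Each readout therefore combines a biological response with cell loss. Isolating the response requires a support that survives the whole exposure.

All nutrients arrive through the pores, which suggests enlarging them. However, cells cannot reach confluence on 8 µm PET with Matrigel alone, so those pores need a continuous, permeable cover that stays attached.

This leads to an anchored collagen film about 5 µm thick. Treat 8 µm PET with plasma, 5% 3-aminopropyltriethoxysilane, and 1% glutaraldehyde. Gel 200 µL of neutralized 1 mg/mL collagen I within a 12 mm mold, dry at 40 °C for at least five hours, rinse, mount, disinfect, and apply 1% Matrigel.

The film may spread nutrients and soften the surface, but that explanation is unproven and the evidence is narrow. Test both supports through bacterial exposure. Because detached cells vanish from dead-to-total counts, also measure covered area divided by membrane area.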